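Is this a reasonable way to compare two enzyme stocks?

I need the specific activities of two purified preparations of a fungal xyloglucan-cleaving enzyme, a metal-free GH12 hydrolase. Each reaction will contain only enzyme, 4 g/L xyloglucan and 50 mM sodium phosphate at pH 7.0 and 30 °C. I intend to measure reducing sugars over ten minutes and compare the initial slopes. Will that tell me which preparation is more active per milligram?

Best answer: Yes, initial slopes in phosphate will answer your question.

Buffer choice does cause trouble with a different kind of xyloglucan-cleaving enzyme, the copper-dependent lytic polysaccharide monooxygenase NcAA9C. At pH 7.0, ascorbate reduces its copper about ten times more slowly in phosphate than in MOPS, and it inactivates sooner during peroxide-driven turnover, although its initial rate looks normal. That is why such enzymes are assayed in MOPS by default, with buffers judged on reduction and lifetime as well as initial rate.

Your enzyme is a metal-free hydrolase. It cuts the chain using water and has no copper to reduce. Your mixture also contains neither reductant nor peroxide, so the oxidative damage is absent whether radical scavenging or trace-metal chemistry explains it.

The usual procedure applies:

1. Measure the protein concentration of each stock, and dilute both in your phosphate buffer.
2. Warm the buffered xyloglucan to 30 °C. Set up triplicate reactions for each stock and the usual blank without enzyme.
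3. Start the reactions by adding enzyme, and withdraw equal samples at 0, 2, 4, 6, 8 and 10 minutes.
4. Stop each sample in your alkaline reducing-sugar reagent. Develop the colour alongside glucose standards made in the same buffer.
5. Subtract the blank, convert absorbance to micromoles of reducing ends in the whole reaction, and fit the early linear part against time.
6. Divide each slope, in micromoles per minute, by the milligrams of protein in the reaction. This gives specific activity in units per milligram.

Keep your 50 mM phosphate, and rank the two preparations by their mean specific activities.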